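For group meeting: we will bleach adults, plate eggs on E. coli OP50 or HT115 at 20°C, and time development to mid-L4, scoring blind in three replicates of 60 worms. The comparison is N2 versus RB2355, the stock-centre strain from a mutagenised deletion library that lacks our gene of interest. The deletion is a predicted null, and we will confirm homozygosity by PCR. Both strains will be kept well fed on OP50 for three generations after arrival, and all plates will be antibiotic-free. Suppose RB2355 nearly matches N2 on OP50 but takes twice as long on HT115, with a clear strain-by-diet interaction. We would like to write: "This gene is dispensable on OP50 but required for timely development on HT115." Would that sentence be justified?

Your sentence needs the delay to be real and to be caused by that gene. A doubling would mean roughly two extra days to mid-L4, whereas differences in egg age after bleaching amount to hours. Blind scoring and replication make a staging error of that size implausible. Three well-fed generations address carry-over from starvation in transit, and antibiotic-free plates remove drug exposure as a difference between diets. So I would believe that RB2355 responds differently to the two foods.

The harder step is from the strain to the gene. Mutagenesis for a deletion library typically leaves hundreds of other variants, with dozens altering proteins, and you mention no outcrossing. Three generations of selfing will not remove variants that are already homozygous. Your PCR confirms the deletion but says nothing about the rest of the genome.

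Does near-normal growth on OP50 rule those variants out? It argues against a generally sick strain, but a background mutation can be just as diet-dependent as your deletion. OP50 is a B strain and HT115 a K-12 strain, and they differ in nutrient supply and surface properties. An unrelated defect in metabolism, feeding or bacterial defence could be silent on one and severe on the other. That would produce exactly your interaction, and it would recur in every replicate because all the worms share the same background.

Outcrossing would reduce this risk, though closely linked variants would tend to travel with the deletion. Restoring the gene tests the cause more directly, since it should correct the delay if the deletion is responsible and leave it if another mutation is.

The sentence would therefore not yet be justified, although it may prove true. For group meeting, write: "RB2355, which carries a deletion in this gene, develops nearly normally on OP50 but takes twice as long as N2 on HT115." Then put a wild-type copy back into RB2355, repeat the comparison on both diets, and attribute the requirement to the gene if that restores timely development on HT115.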